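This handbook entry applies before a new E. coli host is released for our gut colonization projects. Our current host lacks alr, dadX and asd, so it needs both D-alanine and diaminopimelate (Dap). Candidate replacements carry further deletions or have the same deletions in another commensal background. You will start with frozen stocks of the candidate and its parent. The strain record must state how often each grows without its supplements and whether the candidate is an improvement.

Always measure escape on osmoprotective agar as well as LB. LB alone can undercount D-alanine escapees about tenfold and suggest an improvement that fades when fragile cells survive. The size of the gap is known for few strains, so never apply it as a correction.

1. Autoclave 75 g/L brain-heart infusion with 20 g/L agar in one bottle, and 200 g/L sucrose with 10 mM magnesium sulfate in another. Mix them 1:1. This medium probably stops weak-walled cells from bursting, although its nutrients may also contribute.

2. Pour both media four ways: with 200 µg/mL D-alanine and 50 µg/mL Dap, with each alone, and with neither. Complete plates give viable counts, and single omissions expose a leaky requirement that the other would mask.

3. Wash independent cultures of candidate and parent to remove supplements, and spread every culture on both media. Pairing separates medium effects from culture variation.

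4. Keep plates at 37°C until counts stop rising, because escapees can appear late.

5. Restreak each colony on the selective medium where it arose. A fragile escapee could fail on LB.

6. Calculate confirmed escapees per viable cell plated for each medium. For blank plates, record a 95% upper bound of 3/N, where N is cells plated. A target of 10⁻⁹ therefore requires more than 3 × 10⁹ cells.

7. Enter frequencies and candidate-to-parent ratios, with confidence intervals, for both media. Use the highest frequency for each condition when claiming containment. Mark any LB-only improvement as one that may not hold under osmoprotection.

8. Recheck both requirements after every deletion or background change. Removing metC can increase Dap escape, and backgrounds can differ by orders of magnitude.

9. Assess persistence in the gut separately. Rich media supply methionine, which represses metC, so a deletion with no clear effect on plates may still make clearance more reliable.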